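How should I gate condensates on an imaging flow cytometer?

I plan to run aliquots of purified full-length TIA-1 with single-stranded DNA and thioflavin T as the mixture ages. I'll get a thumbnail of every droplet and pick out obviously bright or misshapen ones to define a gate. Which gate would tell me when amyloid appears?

Don't rely on a gate. These droplets stain when fresh and show no obvious brightening or distortion while the sample makes amyloid, so yours could stay empty. The cytometer might detect a modest increase, but that would need checking against an independent fibril measurement.

Put the mixture in a fluorometer from the start, with DNA plus dye as a blank. Once the signal has clearly risen and plateaued, find its half-maximum time. Verify new fibrils by negative-stain electron microscopy of early and late aliquots, then report that half-time.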